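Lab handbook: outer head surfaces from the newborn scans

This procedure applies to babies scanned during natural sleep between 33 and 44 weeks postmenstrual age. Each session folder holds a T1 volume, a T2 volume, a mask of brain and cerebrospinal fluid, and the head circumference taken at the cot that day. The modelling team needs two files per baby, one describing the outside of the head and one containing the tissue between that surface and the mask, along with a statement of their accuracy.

1. Leave T2 out of scalp extraction by default. This is the most consequential choice. FSL Betsurf accepts both contrasts, but adding T2 can nearly double mean error and raise the 95th percentile even more steeply, in term babies as well as preterm ones. Weak scalp contrast on T2 is a plausible but unproven explanation.

2. Reject scans whose scalp is cropped or distorted by motion or swelling. Brain protocols often clip the head, so allow for losing around half.

3. Threshold the T1 at the value maximising w0 × w1 × (m0 − m1)². Here w0 and w1 are the proportions of darker and brighter voxels, and m0 and m1 are their mean intensities. This separates head from background without manual tuning.

4. Fill the mask in all three planes, so that dark internal tissue leaves no holes, and save a boundary one voxel thick. Subtract the brain and fluid mask from the filled head to make the combined skull and scalp file.

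5. Run Betsurf on T1 only as a comparator. Its average accuracy should be similar, though its worst patches can be far worse.

6. Trace roughly three babies at each of four ages, and have other raters repeat two. Their disagreement sets the error floor. Local checking matters because support for these defaults is narrow, and tracing on T1 may flatter T1 methods.

7. Compute nearest-boundary distances from manual to automatic surfaces and the reverse, to catch both bulges and omissions. Plot each baby's mean, 95th percentile and maximum against age. A mean below one voxel can conceal a centimetre-sized defect.

8. Among methods with comparable means, adopt the one with the smallest tails. Admit T2 only if it measurably improves them.

9. Compare model circumferences with the cot measurements. Aim for a correlation around 0.9, and check separately for a consistent offset.

These defaults do not cover older children, the inner skull or separating skull from scalp, where T2 may be useful.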